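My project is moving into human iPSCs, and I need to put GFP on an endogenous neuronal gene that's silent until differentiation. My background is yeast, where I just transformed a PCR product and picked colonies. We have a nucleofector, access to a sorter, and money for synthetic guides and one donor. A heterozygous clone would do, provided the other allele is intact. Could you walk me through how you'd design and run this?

I'd nucleofect Cas9 RNP with a plasmid donor carrying a removable selection cassette. Unlike in yeast, correct integration is rare, and you can't sort on a silent gene's GFP.

Replace the stop codon with P2A-GFP (or a fusion, for localisation), followed by loxP-flanked CAG-driven puromycin resistance, between 800 bp arms. Test three guides cutting near the stop, preferably just into the 3' UTR so that indels spare the other allele's protein. Then order the donor with the best guide's site disrupted.

Nucleofect a million healthy cells with roughly 60 pmol Cas9, 120 pmol guide and 2 to 4 µg endotoxin-free donor, plating with ROCK inhibitor. After three days, select with puromycin, typically 0.25 to 0.5 µg/ml according to your kill curve, and pick about 48 colonies.

Screen both junctions using primers outside the arms, sequence the untagged allele, and check for one GFP copy and no backbone by ddPCR. Remove the cassette with Cre mRNA, sort single cells, and confirm excision, karyotype and GFP expression after differentiation. Bank two or three clones, allowing three to four months overall.

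If the C terminus can't tolerate extra residues, use IRES-GFP, accepting a dimmer signal. Check neuronal expression levels before ordering, since a weakly expressed gene may need anti-GFP staining.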